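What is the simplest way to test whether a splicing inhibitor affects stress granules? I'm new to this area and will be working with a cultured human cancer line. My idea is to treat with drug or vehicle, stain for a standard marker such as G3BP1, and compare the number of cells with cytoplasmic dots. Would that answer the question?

Best answer: You also need both groups with arsenite (0.25 mM, final 30 min), or you'll miss suppression. In U2OS cells, isoginkgetin or prolonged pladienolide B nearly eliminates arsenite-induced granules, probably by limiting cytoplasmic mRNA, though isoginkgetin may work differently. Check for the same in your line. Dots can mislead too, as madrasin induces G3BP1 puncta that aren't canonical granules. Before naming drug-only dots, weigh eIF3b, eIF4B and RPS6 staining together with separate cycloheximide and ISRIB tests, using arsenite granules as controls. If your drug consistently makes arsenite granules fewer or smaller, report suppression.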